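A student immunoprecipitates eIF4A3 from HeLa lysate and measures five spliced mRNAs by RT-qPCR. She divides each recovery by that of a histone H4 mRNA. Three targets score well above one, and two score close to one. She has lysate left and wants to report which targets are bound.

**What matters about H4 lacking introns?**
It looks like a safe negative, yet eIF4A3 and Casc3 crosslink weakly to intronless RNAs as a class.

**How could that affect her scores?**
A reference enriched k-fold over background understates target enrichment about k-fold, hiding weak binders.

**What should she do?**
She should divide each amplicon's percent input by its percent input in a matched IgG precipitation. Findings vary between labs, so the bias may be negligible, but H4 qualifies as negative only if it stays near IgG and is insensitive to eIF4A3 depletion.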